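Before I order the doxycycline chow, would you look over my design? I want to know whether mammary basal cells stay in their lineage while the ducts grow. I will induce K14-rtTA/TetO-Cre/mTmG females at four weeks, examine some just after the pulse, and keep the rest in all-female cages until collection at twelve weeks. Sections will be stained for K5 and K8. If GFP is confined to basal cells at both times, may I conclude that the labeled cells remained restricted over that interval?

That conclusion would be sound. The trouble with this system comes when a trace passes through pregnancy: small luminal clones appear at lactation even without doxycycline, and they must be compared with those in matched, never-induced mothers before anyone calls them basal-derived. Your females remain virgins, and the outcome you describe contains no luminal clones to explain. Extra recombination could add labeled cells, but it could not hide the luminal descendants of cells already marked.

Use the early glands to establish the fraction of basal cells labeled and to confirm that the luminal layer is negative. At twelve weeks, sample several mice, including the distal ducts formed during the chase. Score GFP against both keratins in confocal stacks, since thin basal processes can seem to overlap luminal cells. Report how many labeled cells you examined per mouse, so that readers can judge how rare a conversion you could detect.

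You have no need for a bred cohort. Order the chow, and report basal-only labeling as lineage restriction from puberty to twelve weeks in virgin glands.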